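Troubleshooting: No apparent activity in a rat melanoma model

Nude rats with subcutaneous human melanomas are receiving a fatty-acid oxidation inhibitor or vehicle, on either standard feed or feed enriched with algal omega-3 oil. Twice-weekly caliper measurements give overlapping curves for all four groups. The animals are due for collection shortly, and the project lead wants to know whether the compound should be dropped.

A tumor can lose many of its cancer cells without losing bulk, because fluid, necrotic material and stroma also occupy space. This appears to happen in mouse carcinoma xenografts when fish oil is paired with ACOX1 inhibition. The evidence is preliminary and may not extend to rat melanoma, so examine the tissue before deciding.

**Choose the readout.** Commit in advance to surviving cancer burden, with dimensions and weight as supporting data. Carcinomas are scored with pan-keratin, but melanomas usually lack it, so use a human-specific marker that does not react with rat tissue. Melanoma cells generally express vimentin, which means that only vimentin-positive cells lacking the human marker count as stroma.

**Collect the tissue.** Use one treatment duration for all rats. Take a photograph and an intact weight, then halve and drain every tumor in the same way. A second weighing gives the drained weight and, by subtraction, the fluid. Process whole cross-sections carefully into paraffin.

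**Stain and score.** At three or more regularly spaced levels, stain for the human marker, vimentin and nuclei, with H&E on the next section to outline necrosis. Have a blinded analyst apply constant thresholds to the entire scan, as selected fields can miss the depleted regions. Count only marker-positive cells that have intact nuclei and sit outside necrosis. Confirm the output manually in each group, and note where tissue was lost, because fragile tumors may have responded best.

**Calculate.** Divide living melanoma area by all tumor tissue area, necrosis and stroma included, leaving out skin, rips and empty cavities. Multiply by drained weight for one burden per rat, and present both inputs. Using log burden, compare compound with vehicle on each feed and test the feed-by-compound interaction.

**Decide.** Lower burden at unchanged size supports activity, especially if fluid, necrosis or stroma explains the difference. If composition is alike in all groups, the caliper result stands.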